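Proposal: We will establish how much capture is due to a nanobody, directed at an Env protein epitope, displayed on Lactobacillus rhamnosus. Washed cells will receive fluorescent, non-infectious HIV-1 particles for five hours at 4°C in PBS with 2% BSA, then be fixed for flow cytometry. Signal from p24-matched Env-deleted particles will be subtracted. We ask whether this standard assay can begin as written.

Review: The design treats a disabled version of the test reagent as a measure of everything nonspecific. That holds only if both versions have the same side activities. When the disabled one has more, subtraction eats into the real effect and can even reverse it. Pharmacologists see this with PIR3.5, an "inactive" counterpart of a kinase inhibitor, which for unknown reasons kills more cells than the inhibitor in certain leukaemia lines.

Your disabled reagent is the Env-deleted particle. Its extra binding would be charged against the nanobody, and you would report weaker capture than the strain achieves.

Env-deleted particles can label these bacteria more heavily than Env-bearing particles do when no nanobody is present. The probable cause is producer-cell glycoproteins binding bacterial lectins, which BSA leaves free. Please add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) during binding, in controls as well as samples. The evidence is limited, but expect about four- to sixfold less background with little change in capture.

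Begin by testing both particles on display and empty-vector strains, with and without sugar. Retain the empty-vector control afterwards, since its signal can rise slightly with sugar, and subtract it from the display signal using Env-bearing particles.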